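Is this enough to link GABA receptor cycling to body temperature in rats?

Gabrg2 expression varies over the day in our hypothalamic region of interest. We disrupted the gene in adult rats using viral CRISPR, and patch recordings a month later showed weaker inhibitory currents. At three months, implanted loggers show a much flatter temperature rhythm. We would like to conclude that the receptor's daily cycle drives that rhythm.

Not yet, because you may have made a lesion. Adult γ2 loss can leave neurons overactive at one month and dead by two or three. That evidence comes from one mouse nucleus, so check your rats at four, eight and twelve weeks with cleaved caspase-3 staining and reporter-independent neuron counts, including vector controls. Recordings sample only survivors. To test cycling itself, replace the gene in adults with a constantly expressed, guide-resistant copy. Confirm steady, near-normal protein, preserved inhibition and survival through the endpoint, then ask whether the temperature rhythm still flattens.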